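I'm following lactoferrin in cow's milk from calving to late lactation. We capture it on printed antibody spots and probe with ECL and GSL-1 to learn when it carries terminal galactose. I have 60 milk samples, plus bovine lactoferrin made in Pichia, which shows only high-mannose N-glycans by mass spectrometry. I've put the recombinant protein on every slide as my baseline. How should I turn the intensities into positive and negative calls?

The usual approach sets the cutoff on the glycoform that lacks galactose, but lacking galactose does not guarantee a low signal. ECL, GSL-1 and EEL can bind high-mannose yeast protein, and the first two can give more signal on it than on a galactosylated form. Your baseline could therefore erase real positives.

Build the control from milk lactoferrin instead.

1. Digest aliquots with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Run mock digests and verify removal independently.
2. Confirm equal capture with an antibody probe, and compare at dilutions where signal still rises with input.
3. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells. Call a sample positive only if it clears this and loses signal on digestion.
4. Probe all samples with microvirin for high-mannose glycans. Where it binds, withhold a galactose assignment until galactosidase sensitivity or mass spectrometry supports it.

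Evidence for the yeast binding is limited and laboratories differ, so compare your recombinant spots with buffer-only spots for each lectin.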